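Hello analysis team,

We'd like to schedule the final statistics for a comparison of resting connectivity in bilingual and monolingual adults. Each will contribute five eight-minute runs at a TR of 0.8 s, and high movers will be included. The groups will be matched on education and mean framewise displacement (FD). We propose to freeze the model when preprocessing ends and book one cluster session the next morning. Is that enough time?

Your timetable assumes that balancing the average of a nuisance finishes the job of controlling it. But an average is blind to timing and shape, so balanced groups can still be disturbed in different ways.

Should one language group tend toward slow swaying and the other toward quick twitches, the frozen model could assign the consequences to bilingualism. It might equally obscure a true difference.

Please book an earlier session too. Head motion has reproducible dimensions of spikiness, spectrum and autocorrelation beyond mean FD, and the number of covariates needed must come from your data. In that session we'll compute those features and motion magnitude for each run, average within people, standardize, and extract principal components. We'll regress five out of connectivity and run permutation tests of whether the features predict the residuals, adding components until they stop doing so. Leave room for several rounds, since your fast TR and pipeline may need a different number. Freeze the model then, and use the final session to compare the groups' motion components and estimate the adjusted connectivity effect.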